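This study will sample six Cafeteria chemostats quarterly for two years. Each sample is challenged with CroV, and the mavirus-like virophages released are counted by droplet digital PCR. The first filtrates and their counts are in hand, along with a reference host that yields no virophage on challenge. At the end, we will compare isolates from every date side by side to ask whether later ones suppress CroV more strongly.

Isolates will be banked as integrated copies in frozen cells. Freezing filtrate reportedly abolishes infectivity, so thawed samples could give strong droplet counts yet falsely appear unable to suppress CroV. Because that report lacks supporting measurements, we will test one filtrate before and after freezing.

Each fresh harvest will pass through two 0.22 µm filters and be added to the reference host without CroV. After a week of passaging, washed cells will be assayed. Copies per genome will equal the polymerase B concentration divided by the host reference concentration, multiplied by that reference gene's copies per genome. Cultures scoring 0.1–0.3 will be cloned by limiting dilution. We will cryopreserve several carriers per sample, since each usually captures one variant.

Before comparison, all clones will be induced with CroV. Their twice-filtered lysates will receive one amplification in the reference host, at no more than 0.01 infectious virophage and at 0.1 infectious CroV per cell. Products will be refiltered, sequenced and used within two weeks.

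Isolates that fail replicate inductions will be scored as unrecovered. Trial vials will be revived periodically because recovery after years is undocumented.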